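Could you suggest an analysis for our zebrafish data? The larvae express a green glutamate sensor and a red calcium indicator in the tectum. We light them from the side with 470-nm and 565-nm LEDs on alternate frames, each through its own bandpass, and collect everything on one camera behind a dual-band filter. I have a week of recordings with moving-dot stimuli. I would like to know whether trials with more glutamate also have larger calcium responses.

The usual first move is to subtract a fraction of each red frame from its green partner and correlate what remains. That assumes your red frames contain only red fluorescence. Phosphor-converted 565-nm LEDs have a second peak around 425 nm, which can slip past a bandpass and light up the glutamate sensor. You could be partly correlating that sensor with itself.

1. Compare the LED's entire spectrum with its filter's blocking range.
2. Mount a 450-nm longpass in front of that LED.
3. Record a larva carrying only the glutamate sensor, with the longpass in and out. Dimming beyond the filter's normal loss reveals a leak. Its effect depends on the sensor and is poorly characterized, so this check matters.
4. If it leaks, redo the week's recordings with the longpass in.
5. Only then consider subtraction. Using purified red protein at your illumination settings, obtain C as the slope of blank-subtracted F470 against F565. If C × F565 is appreciable beside your green signal, calculate F470 − C × F565 before ΔF/F.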